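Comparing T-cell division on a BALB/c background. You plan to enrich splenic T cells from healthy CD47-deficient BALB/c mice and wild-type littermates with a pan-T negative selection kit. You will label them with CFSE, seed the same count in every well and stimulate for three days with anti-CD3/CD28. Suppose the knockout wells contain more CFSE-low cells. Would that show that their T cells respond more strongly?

Negative selection keeps any cell that its antibodies fail to recognize. Immature NK cells lack CD49b, CD11b and B220, and they pass through the Miltenyi Pan T Cell Isolation Kit II for that reason. In uninfected C57BL/6 mice, germline CD47 loss increases this carryover. NK1.1+ cells also divide in the stimulated cultures, more so in the knockout, so a total CFSE-low percentage cannot be assigned to T cells.

On BALB/c, treat this as a reason to check your preparations. The strain lacks NK1.1, so use NKp46 with CD122. A clean DX5 stain does not exclude CD49b-negative cells.

1. Reserve an aliquot from every isolation before CFSE labeling, plus unfractionated splenocytes for setting the NK gate.
2. Block Fc receptors, then stain with a viability dye and antibodies to CD3, CD4, CD8, NKp46 and CD122.
3. Express CD3+ cells, CD3−CD4−CD8− cells and their NK-marker-positive subsets as fractions of live singlets. Compare the genotypes.
4. Divide the intended T-cell number by each CD3+ fraction to get the seeding count. A target of 90,000 at a fraction of 0.90 calls for 100,000 live cells.
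5. Stain again on day three and read CFSE within NKp46-negative CD4+ and CD8+ cells. Surface CD3 drops with stimulation, making it a poor harvest gate.

This is sufficient when contaminants are scarce and evenly matched. Heavy or lopsided carryover could still influence the T cells sharing the well, so it calls for a parallel culture of further-purified cells at the same T-cell input. Try CD4/CD8 sorting first, and assign to T cells only the difference that remains.

Do not interpret the ungated CFSE-low percentage as a stronger T-cell response. Base that conclusion on gated cells from wells with matched T-cell input.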